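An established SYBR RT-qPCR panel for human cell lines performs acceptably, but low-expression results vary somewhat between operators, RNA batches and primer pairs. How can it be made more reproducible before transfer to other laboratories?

Start by getting more template into the low-expression reactions and standardizing reverse transcription, since sampling noise and RT yield are the likeliest causes. At ten copies per well, chance alone gives about 30% variation. Fix the input, for example at 1 µg of DNase-treated RNA per 20 µl RT, and specify the enzyme and priming. Use 20 to 50 ng RNA equivalent per well in triplicate, keeping undiluted RT mix to 10% of the volume or less and pipetting at least 2 µl.

To locate the remaining variation, have two operators run the same cDNA, then reverse transcribe the same RNA, then extract matching pellets. The stage where they diverge is the one to tighten. Standardize confluence and passage range too, as some batch differences are biological.

Check each primer pair for 90 to 110% efficiency and a single melt peak at low input, where dimers matter most. Set its quantification limit from about ten replicates per dilution, and report anything lower as unquantifiable. Redesign weak pairs, moving to probes if nonspecific signal persists or digital PCR if precision remains inadequate.

For transfer, supply one protocol covering master mix, thresholds and two or three validated reference genes, along with aliquoted calibrator RNA and blinded samples. Compare calibrator-normalized results, since raw Cts differ between instruments, and agree on acceptance limits beforehand, such as half a cycle.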